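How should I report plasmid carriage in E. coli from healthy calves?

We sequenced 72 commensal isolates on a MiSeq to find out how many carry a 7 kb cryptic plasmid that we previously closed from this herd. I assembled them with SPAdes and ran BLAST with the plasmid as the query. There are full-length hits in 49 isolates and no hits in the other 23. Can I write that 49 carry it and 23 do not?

Best answer: So far you can write "at least 49 of 72", with the rest "not detected in the assembly". SPAdes can drop a whole plasmid even when the reads are sufficient to rebuild it. Searching the final graph will not settle the matter, because the graph and contigs come out of the same simplification. Take all 23 negatives back to their reads.

1. For each isolate, make one reference containing its assembly and your plasmid, and map the trimmed reads to it. Including the assembly lets the mapper flag shared sequences as ambiguous.
2. Calculate breadth, which is covered plasmid bases divided by plasmid length, and relative depth, which is median plasmid depth divided by median chromosomal depth.
3. Choose cutoffs using confirmed carriers and known negatives. This mapping check is reasoned rather than formally validated, so your controls matter.
4. Score nearly complete coverage at a depth like that of your carriers as positive. Reads on mobile elements alone do not count, and very low relative depth could mean contamination or carriage by a few cells.
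5. Reassemble with plasmidSPAdes and repeat the BLAST search, particularly where mapping was positive. Another assembler or other k-mer settings may also help. An empty result is inconclusive, since plasmidSPAdes misses plasmids whose coverage resembles the chromosome's.
6. Settle doubtful isolates by PCR on the DNA extract you sequenced.

You may find that few calls change. Think of a few percent of plasmids being lost overall, although the evidence is narrow and the rate for yours could be very different. Recovering it in 49 isolates does not guarantee recovery in the others.

Where adequately deep reads show no plasmid-specific coverage, write "not detected in the reads". That still allows for loss during culture, extraction or library preparation.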